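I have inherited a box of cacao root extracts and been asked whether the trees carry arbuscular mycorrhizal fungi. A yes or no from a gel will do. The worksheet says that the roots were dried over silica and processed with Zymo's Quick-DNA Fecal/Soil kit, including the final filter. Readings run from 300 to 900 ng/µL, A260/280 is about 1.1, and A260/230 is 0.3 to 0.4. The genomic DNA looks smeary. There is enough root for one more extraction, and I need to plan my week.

My first job is a trial PCR on the tubes I already have. Those ratios tempt me to start again, but they only tell me that something besides DNA absorbs ultraviolet light. They do not tell me whether it inhibits Taq at working dilution. These extracts went through inhibitor removal, and my target is short and multicopy, so I expect bands even from somewhat sheared DNA. Re-extracting now could waste my remaining root.

1. I will dilute to a nominal 20 ng/µL, using the reading divided by 20 as the factor. That means 15- to 45-fold. The true concentration is probably lower, but I need very little.
2. I will put 2 µL into a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR, and include a no-template control.
3. I will run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. I will accept any extract giving a distinct band near 300 bp while the control stays blank. Faint, much smaller products are probably primer dimers.
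5. For a failure, I will try both more and less template, and spike a reaction with DNA known to amplify. If the spike fails there but works alone, I have inhibition. If it amplifies, too little target is the likelier problem.

Should a tube really need replacing, I will grind about 250 mg of root in liquid nitrogen and use the same kit, adding buffer if the powder soaks it up. CTAB can give slightly better ratios and still fail. Predigestion with proteinase K and β-mercaptoethanol improves ratios but roughly doubles the time, with no demonstrated gain in detection.

Support for this is thin and comes from coffee, so my trial is also the check that it holds for cacao. I will sequence a band to confirm its identity, and stay cautious about negatives from weakly colonised roots.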